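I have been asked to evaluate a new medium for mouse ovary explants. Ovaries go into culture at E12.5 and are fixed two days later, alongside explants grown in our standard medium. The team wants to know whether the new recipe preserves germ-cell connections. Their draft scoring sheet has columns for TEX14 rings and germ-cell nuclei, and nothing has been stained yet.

What worries me is that these cultures span the period when bridges acquire TEX14. In vivo, roughly half have it at E12.5, against some 90% two days later. A medium that merely slowed maturation could appear to remove over a third of the bridges. The evidence for those fractions is slim, and I cannot assume they hold in culture, so I will measure them in both media and in freshly fixed starting tissue.

I will add RacGAP to the TEX14 and germ-cell stains and keep optical sections within 0.5 µm of each other. My first pass, blind to TEX14, will tally RacGAP rings or bars joining germ cells (B), excluding midbodies and remnants by their three-dimensional position. My second will tally those with any TEX14, even patches (T). Germ cells in that volume give N.

For each explant, I will judge preservation by B/N and maturation by T/B. Lower T/B with normal B/N would suggest delayed maturation. If B/N drops, I will examine membranes before declaring the cells separated.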